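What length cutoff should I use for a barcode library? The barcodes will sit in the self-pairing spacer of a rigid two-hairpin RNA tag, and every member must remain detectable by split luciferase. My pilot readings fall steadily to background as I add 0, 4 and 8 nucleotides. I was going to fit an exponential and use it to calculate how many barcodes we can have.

That fit would exclude longer barcodes that may work. Two added nucleotides make one base pair, rotating a hairpin about 33 degrees, so your pilot ended approaching a half turn. That orientation can kill luminescence despite flexible protein linkers. Near a full turn, around 18 to 22 added nucleotides, expect light to return, weakened by distance. Evidence beyond one scaffold family is lacking, so extend your pilot through 24 at matched RNA amounts. Then count barcodes only at lengths that glow, keeping those predicted to form the same number of pairs.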